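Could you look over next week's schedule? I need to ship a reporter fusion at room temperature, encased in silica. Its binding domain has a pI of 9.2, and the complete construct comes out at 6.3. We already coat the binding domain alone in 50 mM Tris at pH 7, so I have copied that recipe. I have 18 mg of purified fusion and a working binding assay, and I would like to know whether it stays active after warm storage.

Change the buffer before committing your stock. The relevant pI is 6.3, and a basic domain cannot be trusted to carry a near-neutral construct. In Tris, particles may stay so small that they run through the filter.

1. Exchange a portion into 50 mM glycine at pH 7.4, leaving out Tris and additives. This can capture nearly everything. Buffering is weak, so follow the pH.
2. Prepare 1 mL reactions at 1 mg/mL in glycine, Tris, and Tris with 20 mM calcium chloride, each with a protein-free blank. Glycine has little testing behind it, so this check matters. Skip magnesium, which can give solid containing little protein.
3. Add prehydrolysed tetraethyl orthosilicate at 1:50. Wait an hour, centrifuge at 14,500 × g and wash with water.
4. Calculate capture as 1 − (protein mass in supernatant and wash)/(input mass).
5. Scale up the winner, collect on 0.7 μm glass fibre, assay the filtrate, wash, and dry for 24–48 hours.

Then hold powder and untreated solution at 37 °C for seven days, release the coated protein, and compare binding with unstressed fusion.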